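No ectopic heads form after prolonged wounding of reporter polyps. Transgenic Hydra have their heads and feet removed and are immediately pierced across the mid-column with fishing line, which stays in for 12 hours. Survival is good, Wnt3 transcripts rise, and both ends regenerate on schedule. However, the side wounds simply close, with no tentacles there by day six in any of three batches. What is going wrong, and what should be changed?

The likeliest problem is the genetic background. Transgenic Hydra are almost always derived from AEP, which tends simply to heal these wounds, whereas Basel and 105 can form ectopic heads. The Wnt3 rise does not show that an organiser has formed, because injury alone induces it, even in AEP.

The quickest test is to run Basel, the reporter and its non-transgenic parent side by side, with about 30 of each, scoring through day six. If only Basel responds, background is the explanation. If the parent also responds, the reporter line itself is suspect, and an independent line is worth trying.

The second candidate is inhibition from the regenerating head, which may suppress the side wound before it commits. Add a group in which the oral tip is cut off again when the line comes out, and keep the puncture well away from that end. Don't count on this to overcome an AEP background.

If Basel fails too, the wound is probably too small or brief. Try line of about 0.3 mm for 18 to 24 hours, confirming that it passes through both walls and stays in place.

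Should the reporter remain resistant, use Basel or 105 with in situ hybridisation or staining to study injury-induced heads. Where live imaging of the reporter matters more, graft a piece of hypostome into its flank, bearing in mind that this supplies a ready-made organiser.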